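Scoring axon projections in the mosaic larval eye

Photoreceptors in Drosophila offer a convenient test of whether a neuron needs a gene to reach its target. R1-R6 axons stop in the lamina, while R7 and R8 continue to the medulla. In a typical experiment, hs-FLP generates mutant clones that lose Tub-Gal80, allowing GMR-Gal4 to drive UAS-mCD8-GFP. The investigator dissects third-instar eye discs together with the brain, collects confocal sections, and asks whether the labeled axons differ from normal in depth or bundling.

Green fibers in these images arise from two sources. Clonal photoreceptors fluoresce because they have lost Gal80. Bolwig's nerve, the optic nerve of the larva, fluoresces despite Tub-Gal80. The expected appearance of a specimen without clones is therefore one labeled bundle traversing the optic stalk into the brain, with no labeled retinal growth cones in either lamina or medulla.

Since the nerve travels deeper than the lamina, it can pass for an R8 axon, a mistargeted R1-R6 axon or an unusually thick fascicle. Simply counting fluorescent projections adds one spurious entry per hemisphere, a serious distortion when few axons are labeled.

Begin with animals that carry every component of the system but have never been heat-shocked. These display the nerve, whereas animals without GFP display only autofluorescence. This control also tests the expectation itself, which has a narrow, qualitative basis and no established mechanism. It is especially important when the driver, Gal80 insertion or stage differs.

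In each experimental stack, locate the nerve first and omit it from all measurements. It arises near the mouth hooks, crosses the eye-antennal disc without any cell bodies there, and follows the stalk to the larval optic neuropil. Its absence calls for a check on tissue damage, imaging depth and inheritance of the driver and reporter.

Next, trace each remaining axon to its origin, accepting it as clonal only if it joins a GFP-positive cell body in the disc. This requires sparse clones and complete coverage of disc, stalk and lobe. Establish identity with markers such as nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5. The latter also marks the nerve, so a deep, doubly labeled bundle is insufficient evidence of an error.

Apply identical rules to wild-type clones, in which a few R2-R5 axons close to the nerve also enter the medulla. Last, verify that specimens lacking labeled disc cells score zero. Fluorescence across the whole photoreceptor field points to absent Gal80, but fluorescence confined to the nerve is normal.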